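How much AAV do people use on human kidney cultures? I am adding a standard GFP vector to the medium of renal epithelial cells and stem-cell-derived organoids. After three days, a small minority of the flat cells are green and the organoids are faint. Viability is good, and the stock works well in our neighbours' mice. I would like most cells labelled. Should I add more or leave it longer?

Check the serotype on the tube, and try AAV6 before either change. Success in mice says little about performance in a dish. With renal cultures, moving from AAV9 or AAV2 to AAV6 can turn sparse labelling into broad coverage. Your flat cells are also mostly negative, so organoid thickness cannot be the whole explanation.

Test matching GFP cassettes side by side at 100,000 vector genomes per cell, then measure live positive cells at 72 hours against a no-vector well. Organoid evidence is still slim, so section yours to verify the interior.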